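Less urine after a concentrated milk drink looks like better rehydration, but that reading can be wrong. Scoring intake minus urine counts stool water as retained, and poorly absorbed carbohydrate holds water in the bowel, flattering the stronger drink.

Similarly, an antibody used to detect DNA:RNA hybrids also binds double-stranded RNA, which survives routine cleanup and can rise in the very mutants expected to accumulate hybrids. Each score includes an extra contribution that varies with treatment.

**Exercise**

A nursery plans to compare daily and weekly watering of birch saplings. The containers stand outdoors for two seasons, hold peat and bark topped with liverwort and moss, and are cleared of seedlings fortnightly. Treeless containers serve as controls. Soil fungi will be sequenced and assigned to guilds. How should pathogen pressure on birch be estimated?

**Solution**

A guild admits more members than the question concerns, and unwanted members won't cancel if they respond to treatment. Birch pathogens correspond to absorbed water or true hybrids. Parasites of the surface plants correspond to stool water or stray RNA. They would inflate the total, and watering could appear to endanger birch merely by favouring their hosts. Grass pots suggest this risk; in birch containers it is a suspicion to test.

No enzyme removes our interference, so the separation must use host records. One taxon from an overlooked plant may supply most of an effect, despite weeding and even if treeless controls lack it.

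- Record liverwort and moss cover in every container.
- Identify the taxa contributing most to the watering difference, and check their hosts.
- Refit without the dominant taxon and non-birch specialists before proposing mechanisms.
- Sequence birch, moss and liverwort tissues separately, which should help locate the host.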